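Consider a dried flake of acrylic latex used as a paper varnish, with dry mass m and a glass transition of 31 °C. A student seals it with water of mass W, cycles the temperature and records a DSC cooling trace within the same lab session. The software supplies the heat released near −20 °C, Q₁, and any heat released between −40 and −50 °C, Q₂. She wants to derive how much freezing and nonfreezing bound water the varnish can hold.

With crystallization enthalpies H₁ and H₂, free water is Q₁/H₁. Hence total bound water per gram is B = (W − Q₁/H₁)/m, its freezing part is F = Q₂/(H₂m), and its nonfreezing part is B − F.

Water still outside the flake contributes to Q₁. Since entry takes days, a same-session scan, cycled or not, can give F = 0 and shrink B by up to about half.

She must therefore immerse the flake in excess water for about seven days before sealing, taking W as wet mass minus m. A plateau in daily weights shows whether it has reached capacity.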